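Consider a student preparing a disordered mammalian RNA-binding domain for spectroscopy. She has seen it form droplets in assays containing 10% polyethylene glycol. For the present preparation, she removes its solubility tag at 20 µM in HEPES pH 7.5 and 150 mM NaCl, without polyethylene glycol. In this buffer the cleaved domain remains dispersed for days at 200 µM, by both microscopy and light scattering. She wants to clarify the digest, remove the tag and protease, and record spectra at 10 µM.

A clarifying spin removes condensed protein along with debris, so a supernatant represents the preparation only when the protein is dispersed. This matters for proteins such as yeast Edc3 and Pat1, which condense below 1 µM once untagged. Their condensates resist salt and glycerol, and diluting severalfold is unlikely to release them. For such proteins, one screens arginine and adds it within about an hour, because a day of aging increases the amount required.

The student's domain presents no such difficulty. Its droplets formed with a crowding agent that this preparation lacks, and in her actual buffer it stays dispersed at ten times the cleavage concentration. There are no condensates for the spin to remove or for an additive to dissolve.

She should follow the ordinary procedure. She confirms cleavage on a gel, centrifuges to remove debris, and separates the tag and protease by chromatography in the same buffer. She then measures the protein concentration, adjusts it to 10 µM and records her spectra against a matching buffer blank.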